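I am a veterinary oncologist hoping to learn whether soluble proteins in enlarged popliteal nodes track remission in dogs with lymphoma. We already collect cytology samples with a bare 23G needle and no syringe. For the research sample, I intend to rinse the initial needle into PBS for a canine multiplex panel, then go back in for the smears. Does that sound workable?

Reserving the initial puncture for proteins is the usual way to avoid blood, but it may recover too little. In healthy human neck nodes, limited evidence favors the second for richness and consistency. Diseased canine nodes need their own check.

Pilot two passes with fresh needles, flushing each with 1 mL of ice-cold PBS. Spin at 400 g for five minutes and assay these first flushes separately, however red. Treat a needleful of each dog's blood identically. Adopt the second pass if it gives more proteins absent from blood, higher abundance, and better agreement between dogs.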